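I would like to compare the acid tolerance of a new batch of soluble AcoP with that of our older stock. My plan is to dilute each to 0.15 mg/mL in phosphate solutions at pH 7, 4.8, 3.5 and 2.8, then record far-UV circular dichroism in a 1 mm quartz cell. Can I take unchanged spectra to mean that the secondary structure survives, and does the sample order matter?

Yes, you can read the spectra that way, and any order will do. Acid becomes a problem for AcoP when you want a direct signal from it on an electrode: on graphite, its wave largely vanishes at pH 3.5 and below, although the dissolved protein stays folded. Your samples are dissolved in a cuvette, and their structure in solution is exactly what you are asking about.

Prepare a separate aliquot for each batch and pH, confirm the pH after mixing, and allow equal incubation times at one temperature. Average several scans from 260 nm down to about 195 nm, stopping sooner if the detector voltage exceeds its limit. Subtract the matching buffer blank and convert to mean residue ellipticity, using measured concentrations so that a dilution error does not look like lost structure.

Overlay the curves within and between batches. AcoP should retain its secondary structure down to pH 2.8. Run the series as planned, and if the curves agree within replicate scatter, conclude that both batches keep that structure equally well.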